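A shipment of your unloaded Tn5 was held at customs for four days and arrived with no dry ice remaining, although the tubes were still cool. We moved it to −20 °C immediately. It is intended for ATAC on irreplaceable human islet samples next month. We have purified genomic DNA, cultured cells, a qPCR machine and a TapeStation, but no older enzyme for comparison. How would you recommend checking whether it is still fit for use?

The enzyme may well be fine, but confirm this with a trial ATAC before using the islets.

Load an aliquot with freshly annealed adapters, then tagment 50 ng of genomic DNA at 55 °C for 7 minutes, using a twofold enzyme dilution series and a no-enzyme control. Strip with SDS, purify and run the TapeStation. Expect a dose-dependent shift to mostly below 1 kb.

Next, run duplicate ATAC reactions on 50,000 cultured cells. Look for a nucleosomal ladder, roughly 8 to 12 total PCR cycles, and at least tenfold qPCR enrichment of open promoters over closed regions. Shallow sequencing for TSS enrichment is the best final check.

If activity is weak, repeat the loading once, then request a replacement. Report the delay now so one could arrive in time.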